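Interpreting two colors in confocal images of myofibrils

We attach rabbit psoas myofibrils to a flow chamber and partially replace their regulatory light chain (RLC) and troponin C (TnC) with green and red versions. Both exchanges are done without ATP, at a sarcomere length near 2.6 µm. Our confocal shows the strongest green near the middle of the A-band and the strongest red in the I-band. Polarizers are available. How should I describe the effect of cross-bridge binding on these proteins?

A quick reading would say that cross-bridges change both proteins' conformations and dim their dyes, but that could mistake the amount of label for a structural signal. Without ATP, your myofibrils were in rigor, when incoming subunits preferentially enter sites outside overlap. At your length, those are the P-zone for RLC and the I-band for TnC. Easier access appears to win over any tendency of strained heads to shed RLC.

First mark where overlap began during exchange. Its distance from the M-line is half the sarcomere length minus the thin-filament length, or about 0.2 µm. Measure the blur in each color with beads, then fit total intensity using a separate density for each zone.

For structure, collect all four combinations of parallel and perpendicular excitation and emission. Calculate the intensity-normalized order parameter P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis, and compare that between zones.

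The mechanism is inferred and labs disagree about the pattern, so test your zonal fit against a blurred, evenly labeled one.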